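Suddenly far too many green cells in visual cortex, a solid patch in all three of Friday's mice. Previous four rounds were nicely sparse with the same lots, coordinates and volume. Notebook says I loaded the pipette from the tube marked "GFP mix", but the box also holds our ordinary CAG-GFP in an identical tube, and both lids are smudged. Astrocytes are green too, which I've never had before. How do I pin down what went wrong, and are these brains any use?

You almost certainly injected the ordinary CAG-GFP. It needs no recombinase and can express in astrocytes, which explains both the solid patch and the new cell type. The next possibility is that CAG-GFP got into your mix through a shared tip or pipette. Too much recombinase virus is less likely, unless the mix was freshly made.

Set both tubes aside and run PCR on a little of each for the recombinase and tTA, with the original stocks as positive controls and water as a negative. A tube lacking both is the plain GFP. Comparing the remaining volumes with your notebook may show which you used. If that is inconclusive, inject each tube into a separate mouse and look after two to three weeks. Dense labelling from both points to contaminated or wrongly prepared mix.

For the next round, make fresh mix from the original stocks, use a new pipette, and store it in a separate box with cryolabels on the tube sides.

The brains are unlikely to support full single-cell reconstructions, but they can confirm targeting and spread, show bulk projections, or serve as staining practice. Check the edges of the patch for isolated dendrites, though I would not pool those with your earlier data because the labelling differs. Book three replacement mice now.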